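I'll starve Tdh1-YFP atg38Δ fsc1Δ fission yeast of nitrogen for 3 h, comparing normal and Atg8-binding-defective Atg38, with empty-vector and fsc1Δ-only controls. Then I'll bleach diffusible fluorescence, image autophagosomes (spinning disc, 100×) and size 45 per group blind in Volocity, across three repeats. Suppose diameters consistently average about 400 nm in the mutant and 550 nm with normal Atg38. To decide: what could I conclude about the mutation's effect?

Tdh1-YFP is a cytosolic protein that is captured along with bulk cytoplasm. Without Fsc1, autophagosomes fail to fuse with the vacuole and accumulate. Repeated bleaching drains the freely exchanging fluorescence, while YFP sealed inside autophagosomes away from the bleach spot stays bright. The remaining puncta therefore outline the contents of closed autophagosomes.

The main measurement question is whether these objects are too small to size by light microscopy. A high-aperture 100× objective resolves roughly 200 to 250 nm laterally, so both means are above the limit, although blur affects the absolute values. Both groups share the same optics, and blur tends to enlarge small objects proportionally more, narrowing the gap. With the same sizing rule applied blind, it would not create a consistent 150 nm difference.

The conclusion is that the Atg8-binding mutation makes autophagosomes smaller. The measured diameter falls by about 27%, which for spheres corresponds to roughly 40% of the normal volume, an approximate figure because cubing magnifies sizing errors. Mutant cells can still close autophagosomes, but each holds less cytoplasm, supporting a role for the Atg38–Atg8 interaction in membrane expansion before closure.

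The fsc1Δ-only cells show whether normal Atg38 restores the usual size, and the empty vector shows what remains without Atg38. Report the values as apparent diameters, and compare groups using the three repeat means.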